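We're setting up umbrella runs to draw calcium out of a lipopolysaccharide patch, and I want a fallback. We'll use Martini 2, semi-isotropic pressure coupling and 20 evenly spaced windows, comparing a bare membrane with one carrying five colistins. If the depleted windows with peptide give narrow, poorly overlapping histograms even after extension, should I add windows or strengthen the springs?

Both fixes assume that you are sampling the same kind of material all along the path. When a bias strips out a structural component, the neighbourhood may turn rigid, which can also narrow the histograms. Filling the gaps then gives a smooth curve that joins unlike states.

Your system is prone to this. Martini 2 sugars, ions and water can freeze as calcium is depleted, and five colistins bring that point closer to the starting density. With overlap repaired, you might confidently report that colistin makes calcium harder to remove, when freezing may have flipped the effect.

Before adding anything, check all 20 windows in both systems, because the bare membrane can freeze too. Map the time-averaged calcium, core and headgroup water over equal stretches, such as the last microsecond, and look for distinct spots replacing a smear. Confirm with a fall in lipid A phosphate fluctuations relative to the unbiased bare membrane, and compare early and late blocks to see when it develops. Mark the frozen ranges, then add windows and compare profiles only where both systems still move.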